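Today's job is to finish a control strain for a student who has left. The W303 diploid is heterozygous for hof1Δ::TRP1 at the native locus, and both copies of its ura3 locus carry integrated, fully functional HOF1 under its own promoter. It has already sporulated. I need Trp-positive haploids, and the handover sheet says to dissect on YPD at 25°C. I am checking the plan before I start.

Each colony in a tetrad grows from one spore, which inherits one copy of every locus. Here, all four spores receive working HOF1 at ura3, whichever allele they get at the native site. I would need synthetic plates if W303 spores were left with no HOF1, since those die on rich medium even at 25°C. Mine will all be complemented, so the handover plan stands. I'll dissect on YPD, grow the colonies at 25°C and replica plate to find the two Trp-positive segregants in each tetrad.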